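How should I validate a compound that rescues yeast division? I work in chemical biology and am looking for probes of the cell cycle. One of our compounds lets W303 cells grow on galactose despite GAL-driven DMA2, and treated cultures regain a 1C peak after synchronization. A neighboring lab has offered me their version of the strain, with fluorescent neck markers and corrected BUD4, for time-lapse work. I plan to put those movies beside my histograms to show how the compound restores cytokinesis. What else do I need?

You need every kind of readout with both BUD4 alleles. The borrowed strain makes full-length Bud4, which stabilizes split septin rings, whereas yours makes W303's truncated protein. That can decide whether rescue goes to completion. Activated Tem1, for instance, lets DMA2-overexpressing cells clear septins and proliferate either way, yet restores their 1C peak only when Bud4 is truncated. Your figure could imply division in filmed cells that never divided, and switching wholly to the borrowed strain could undersell the compound.

1. Treat the compound as the suppressor. Set up control and GAL-DMA2 cells, with vehicle or compound, in otherwise matched native and corrected backgrounds. That makes eight conditions. Don't use a bud4 knockout, which allows septin clearance by itself.

2. Use the same markers throughout, such as Shs1-mCherry and Myo1-GFP.

3. Do spots and cytometry for all eight. Add galactose 30 minutes before releasing from G1, keep compound timing constant, and collect into cycle two. Look for 1C returning (division) or 4C building up (replication without separation). Check uninduced cells too, since correction alone can sicken some strains.

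4. Take frames roughly two minutes apart for the four corrected conditions and at least the native GAL-DMA2 cells with and without compound.

5. Record whether collars split, clear or persist. Counting only double rings misses rescue. Record myosin constriction independently, normally expecting it four to five minutes after splitting. A new bud tells you that an undivided cell has left mitosis.

6. Make sure vehicle-treated GAL-DMA2 cells fail in each background, then write a separate verdict per allele on clearance, constriction, division and growth. Closing rings with no 1C recovery point toward septation or separation trouble. Colonies don't prove timely division.

The precedent is genetic suppression in W303 with weak mitotic exit signaling, and its mechanism is unknown. Your compound may work equally well with both alleles, which this comparison will reveal.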